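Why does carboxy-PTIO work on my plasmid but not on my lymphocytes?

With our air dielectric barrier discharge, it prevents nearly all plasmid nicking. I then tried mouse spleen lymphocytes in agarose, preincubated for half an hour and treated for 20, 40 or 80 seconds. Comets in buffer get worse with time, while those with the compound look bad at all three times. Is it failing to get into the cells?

Make a zero-second slide with carboxy-PTIO before chasing uptake. An inactive compound should follow your buffer curve. Yours is already high and stays there, which suggests that the preincubation did the damage. In lymphocytes, this reagent alone can give a visual score near 60% that plasma does not shift, however well it protects plasmid. The evidence is narrow, the mechanism is unknown, and some other cells show no harm in other assays, so see what yours do.

Keep the dose, agarose, timing and temperature identical, and run unexposed buffer, any solvent, and a positive control too. Then read the full curve:

- If it is high from zero and flat, the reagent is responsible. Cut the dose or incubation and make sure plasmid remains protected, or switch compounds. Baseline subtraction will not fix it.
- If it starts normally and climbs more slowly than vehicle, you have protection.
- If it tracks vehicle from zero, investigate uptake, depletion or an uninvolved target.

Repeat this in three independent preparations. Until then, your conclusions apply only to naked DNA.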